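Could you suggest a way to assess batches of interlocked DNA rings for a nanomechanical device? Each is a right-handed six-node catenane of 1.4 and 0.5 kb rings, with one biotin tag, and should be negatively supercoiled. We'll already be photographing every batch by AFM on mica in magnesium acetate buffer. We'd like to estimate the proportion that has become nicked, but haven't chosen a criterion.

Since you'll have pictures, it would be natural to count the open molecules. But your rings are subject to two sources of bending, their own torsion and their interlocking, and you will see them only after a surface has rearranged them. Where such sources oppose each other, an object carrying both can lie more neatly than one that has lost one of them.

On magnesium-treated mica, small supercoiled DNA gives up most of its plectonemic crossings. A right-handed link contributes positive writhe, which probably gathers a nicked ring into a loop but is resisted in a negatively supercoiled one. Counting open molecules as damaged could therefore make you discard your best batches and keep the worst.

Nicked four-node catenanes of roughly your size do look more clustered than supercoiled ones. Whether six-node links behave that way isn't established, so calibrate before adopting any shape criterion. Take a batch shown to be intact on a gel, nick a portion completely, and image the two separately in your buffer, along with nicked and supercoiled unlinked plasmids. Classify all molecules by crossing regions and emerging branches, including those too bunched to trace. If the reversal carries over, the nicked portion should contain more clusters. Use shape only in the direction that those standards support, and if their distributions overlap heavily, measure the nicked fraction from gel bands instead.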